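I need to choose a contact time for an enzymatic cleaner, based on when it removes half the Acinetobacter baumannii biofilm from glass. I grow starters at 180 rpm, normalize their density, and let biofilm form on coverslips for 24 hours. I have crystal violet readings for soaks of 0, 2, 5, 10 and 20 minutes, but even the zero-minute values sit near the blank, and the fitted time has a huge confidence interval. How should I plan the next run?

The usual response is to add replicates and time points while trusting OD normalization to standardize the inoculum. That leaves you fitting a curve to very little biofilm. Starter history survives dilution, and A. baumannii grown without agitation goes on to form much more biofilm on glass at 24 hours. Quorum sensing may explain this, although that has not been directly tested. Rebuild the assay around a static starter.

1. Inoculate a fresh colony into low-salt LB, made with 1% tryptone, 0.5% yeast extract and 0.5% NaCl.
2. Incubate for about 24 hours at 37°C with no shaking. This is the step that matters most. Fix and record the vessel, volume and culture age.
3. Mix only when harvesting, read OD600, and dilute immediately to 0.05 in fresh medium. The starter volume is 0.05 × final volume ÷ measured OD. Do not insert a shaken subculture.
4. Stand 18 mm coverslips vertically in a 12-well plate with 3 mL per well, including sterile blanks. Incubate for 24 hours at 37°C.
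5. Apply any treatment, dry the glass, and stain for 20 minutes in 0.04% crystal violet. Wash, extract in 33% acetic acid, and read at 600 nm.

Run these steps first without cleaner, using at least three independent static starters and three shaken ones matched for age and diluted OD. The gain is hard to predict, so calculate it as (static − blank) ÷ (shaken − blank), and repeat for each strain. Check that the scatter is small compared with a halving of signal.

Then repeat your soak series with static starters only, pairing each time with a cleaner-free soak, since a heavier film is not necessarily resistant to rinsing. Plot (treated − blank) ÷ (control − blank) against time and find where it crosses 0.5. That time describes loss of stained biomass and does not establish killing.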